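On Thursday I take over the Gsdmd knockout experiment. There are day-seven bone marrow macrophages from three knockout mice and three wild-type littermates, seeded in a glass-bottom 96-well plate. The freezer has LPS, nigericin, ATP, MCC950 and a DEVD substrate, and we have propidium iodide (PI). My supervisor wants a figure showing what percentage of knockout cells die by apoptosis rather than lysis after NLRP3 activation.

My biggest decision is the trigger. Nigericin is tempting because ATP causes blebbing, but at 20 µM it can leave knockouts looking necrotic despite strong apoptotic caspase cleavage. The osmotic explanation is likely, though unproven. I could end up reversing our conclusion, so I'll image with ATP.

I also can't just count DEVD-positive cells, because pyroptotic ones would be among them. I need to know which signal comes first.

1. I'll prime both genotypes for three hours with 100 ng/mL LPS.
2. One hour into priming, I'll add the substrate and 0.1 µg/mL PI.
3. I'll pretreat control wells with MCC950 to see what ATP does with NLRP3 blocked. Blebbing that resolves won't count as death.
4. After baseline frames, I'll add 5 mM ATP and image at once, then every three minutes, since shrinkage can start quickly. Some wells will run beyond two hours for secondary necrosis.
5. I'll calculate PI onset minus DEVD onset per cell. There is no validated cutoff, so the wild-type spread will set my window for simultaneous signals.
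6. Shrinkage and fragmentation with a clearly positive lag will go down as apoptosis, even if the cell bursts later. Swelling with simultaneous signals means primary lysis. Conflicting cells get their own ambiguous bar in the figure.
7. I'll cross-check with population curves, dividing positive counts by the count in a detergent-permeabilized well of matching genotype and density. I expect DEVD to lead by roughly an hour in knockouts and to rise with PI in wild-type cells.

Slow substrate entry could make caspase activation look late. If the lags are unclear, I'll look for annexin V staining without PI uptake.

Other groups have had mixed results, so I should verify the trigger effect here. I'll give spare wells nigericin, compare their shapes with the ATP wells, and blot matching cultures for cleaved caspase-3 and caspase-8.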